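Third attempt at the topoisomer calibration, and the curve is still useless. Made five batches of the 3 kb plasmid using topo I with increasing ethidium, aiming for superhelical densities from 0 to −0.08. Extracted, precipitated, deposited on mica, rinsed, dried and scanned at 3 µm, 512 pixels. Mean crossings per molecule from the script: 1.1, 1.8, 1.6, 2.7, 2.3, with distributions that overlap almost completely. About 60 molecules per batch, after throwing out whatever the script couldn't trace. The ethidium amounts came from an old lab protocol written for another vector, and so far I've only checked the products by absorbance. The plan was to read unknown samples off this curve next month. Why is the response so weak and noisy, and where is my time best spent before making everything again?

Most likely the batches don't span the intended densities, so run gels before remaking anything. Compare all five with relaxed and native plasmid on 1% agarose without ethidium, using 0, about 2 and about 10 µg/ml chloroquine in gel and buffer. Run overnight at 2 V/cm, then stain and count bands. At 3 kb, −0.08 is about 23 turns.

Similar ladders mean retitrating ethidium per base pair and checking topo activity. A dominant nicked band calls for fresh plasmid and protection from light.

If the batches are good, suspect deposition or tracing. Small plasmids deposited with magnesium can lose most of their crossings, probably as writhe converts to twist, which would flatten your curve. Dried samples may differ, so check whether native and nicked plasmid look distinct with your protocol. Try APS-mica or nickel to preserve more plectonemes, and 1 µm scans, since 6 nm pixels merge crossings. Inspect the rejects too, as the script probably discards the most supercoiled molecules.

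If crossings still overlap, measure next month's unknowns by gel.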